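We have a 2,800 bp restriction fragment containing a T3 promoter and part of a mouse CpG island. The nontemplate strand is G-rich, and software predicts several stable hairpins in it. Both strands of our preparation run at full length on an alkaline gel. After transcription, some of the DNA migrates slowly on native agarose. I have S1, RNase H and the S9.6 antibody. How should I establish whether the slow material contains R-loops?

Most people would first treat with RNase H and look for the shift and the S1 sensitivity to disappear. That is the right experiment for your fragment.

It can mislead when an R-loop begins at a nick in the nontemplate strand. The loose end can peel away and fold, so digesting the RNA leaves bare template for S1 to cut. Your alkaline gel shows continuous strands. The displaced DNA is therefore held by duplex on both sides and should pair with the template again once the RNA goes. Predicted hairpins alone are no reason to change the plan.

1. Prepare a transcription reaction and a matched mock reaction without polymerase. Clean up both gently, avoiding heat that could disturb the hybrids.
2. Titrate S1 on the mock sample, and choose a dose that leaves the duplex essentially intact.
3. Divide each sample in two. Incubate one half with RNase H and the other with buffer alone.
4. Reserve some of each half for S9.6 binding. Divide the remainder into portions with and without S1, using the same zinc-containing buffer throughout.
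5. Stop the digests with EDTA, remove the proteins, and run equal amounts of DNA on a native gel beside a ladder.
6. Run the antibody samples separately, keeping the protein bound, and compare the supershifts.

If the slow material contains R-loops, it should require transcription, bind S9.6 and be depleted by S1. RNase H should return it to the 2,800 bp position and abolish the supershift. After that treatment, S1 should have little more effect than it has on the mock sample.

If both the shift and the supershift persist, check the RNase H on a known hybrid and repeat with more enzyme. If they disappear along with the S1 sensitivity, you can report R-loops that resolve to duplex upon RNA removal.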